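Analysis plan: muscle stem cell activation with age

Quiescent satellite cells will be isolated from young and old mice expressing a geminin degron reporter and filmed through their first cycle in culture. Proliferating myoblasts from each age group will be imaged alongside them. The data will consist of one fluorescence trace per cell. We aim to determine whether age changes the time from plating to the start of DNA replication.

We will validate reporter onset against EdU before calling it S-phase entry. The two roughly coincide in cycling cells, but median EdU becomes detectable about an hour after onset in MCF10A cells leaving mitogen starvation. Whether satellite cells lag is not established. Movies will end during S-phase entry with 10 μM EdU for 15 minutes. After matching stained cells to traces, we will plot median EdU by time since onset, using identical criteria across groups and replicates. Unless EdU rises at onset, our endpoint will be reported as APC/C-Cdh1 inactivation.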